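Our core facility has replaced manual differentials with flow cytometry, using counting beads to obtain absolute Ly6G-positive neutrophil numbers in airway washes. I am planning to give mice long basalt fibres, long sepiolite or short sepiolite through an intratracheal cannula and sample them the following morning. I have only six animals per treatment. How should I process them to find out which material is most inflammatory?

Tie off one lung before washing, and fix it for histology. Lavage the other side with a reduced volume. Beads quantify only what reaches the tube, and tissue congested by long fibres may surrender so few neutrophils that the harshest treatment appears gentler than its rivals.

Have a blinded reader assess every fixed lobe for inflammatory infiltrates, early granulomas and septal thickening, then judge the materials on cytometry and pathology jointly. Heavy lesions with modest neutrophil numbers leave a rank undecided. Support for this effect is sparse, but your paired samples will expose any disagreement.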